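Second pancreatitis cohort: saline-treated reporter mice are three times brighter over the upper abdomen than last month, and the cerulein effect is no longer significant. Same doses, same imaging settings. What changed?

My best bet is that the controls really have more reporter activity this time, which is hiding the cerulein effect. Assuming this is an inflammation reporter such as NF-κB, that region also collects light from liver, gut and spleen. Contaminated saline, irritation from repeated IP injections, a recent move or a colony infection could all raise it. Fresh endotoxin-free saline, a new needle for each injection and one to two weeks of acclimation address most of these. Check the health reports too.

Next is better luciferin delivery, from fresher stock, a different injector or a changed delay before imaging. That should brighten both groups, so it explains the lost effect only if scatter increased or the images saturated. Use one preparation at 150 mg/kg and recheck the peak time. Third, the mice may differ in zygosity, sex, age, fasting, shaving or skin pigment, so match these to cohort one.

The quickest check is to compare raw flux from both cohorts over the abdomen and a distant site, including any pretreatment images. A threefold rise everywhere suggests substrate or the mice themselves. An abdomen that was already bright suggests gut or colony conditions, while one that brightened only after saline implicates the injections. Plot individuals by cage, since one or two animals could account for it all.

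Also check that the cerulein worked, because a degraded stock could shrink the difference independently. Look at pancreatic histology and any serum saved for amylase or lipase. If those separate the groups, the model is fine and the imaging is the problem. If neither group has pancreatitis, make fresh cerulein.

Before another full cohort, image three untouched mice and three given fresh saline, before and after the usual schedule. Then use each animal as its own baseline in the study, measuring the distant site each time too, since background can shift between sessions and mimic a local change. If the background stays high, image the excised pancreas immediately at the endpoint, having given luciferin about ten minutes earlier. A difference that appears only after excision suggests that surrounding tissue is masking the pancreas.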